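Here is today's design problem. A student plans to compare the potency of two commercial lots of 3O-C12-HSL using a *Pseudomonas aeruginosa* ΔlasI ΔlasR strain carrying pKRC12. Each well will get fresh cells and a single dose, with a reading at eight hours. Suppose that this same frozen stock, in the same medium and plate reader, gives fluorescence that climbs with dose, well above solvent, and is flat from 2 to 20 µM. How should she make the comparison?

She should run an ordinary pair of dose curves with the strain she has.

Some of you will have paused at the lasR deletion. It leaves the plasmid's Plac-lasR cassette as the only source of receptor, and in strain PUPa3 that cassette gives no detectable activity. It does complement some clinical mutants. With results differing from one lab to another, you check your own host and plasmid before depending on them.

Now look at what we supposed. Her cells have no chromosomal lasR, yet they brighten as the dose rises. That is exactly the evidence the check would provide, and it comes from the stock she will use. Whatever causes the failure elsewhere, she has no reason to change hosts, sequence the cassette or replace its promoter.

So let's lay out the plate. First, she grows one culture from that stock and distributes it at equal density. Second, she prepares matching log-spaced dilutions of both lots, from about 1 nM to 20 µM, with extra points near her usual midpoint. She keeps the solvent concentration constant and includes replicate wells, solvent controls and medium blanks.

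Third, she reads fluorescence and OD at eight hours. She subtracts the medium blanks, divides fluorescence by OD, and subtracts the corresponding value for the solvent control. No well is reused, so she doesn't need to know how long the GFP takes to fade.

Fourth, she fits both curves, sees that their slopes and plateaus agree, and finds each half-maximal concentration, the EC50. The potency of lot B relative to lot A is EC50(A) divided by EC50(B). If B needs twice the concentration for the same response, it is half as potent.

She keeps her double mutant, repeats the plate with independent cultures, and reports that ratio with its confidence interval.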